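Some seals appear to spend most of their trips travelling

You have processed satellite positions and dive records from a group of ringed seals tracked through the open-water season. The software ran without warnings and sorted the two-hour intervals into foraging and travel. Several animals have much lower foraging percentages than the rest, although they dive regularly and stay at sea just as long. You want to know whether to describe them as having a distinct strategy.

Seals can search at more than one scale, turning tightly within a patch and roaming loosely around it. When a pooled hidden Markov model has a single search state, transit can absorb the roaming. Animals that roam most then seem to forage least. Clean convergence and distinct state means do not exclude this.

Avoid scaling everyone's estimate up, because the shortfall is individual. Fitting each seal alone also fails, as it retains one search scale and weakens comparability. Diagnose the cause this way.

1. Give non-diving intervals their own fixed state, using a cutoff of half the maximum possible dive time, about 44% of an interval. Give location gaps longer than six hours another.
2. Refit the pooled data with two movement states and with three. Specify gamma distributions for steps and zero-mean wrapped Cauchy distributions for turns, and try around 25 plausible random initialisations.
3. Identify focused search by short steps with little persistence, transit by long, straight steps, and broad search by intermediate values.
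4. View the decoded tracks side by side, starting with the unusual animals. Winding transit and strongly overlapping step distributions point to a missing state. Accept the third if it leaves transit quick and direct, and reject it if it scatters without pattern. BIC leans towards more states and is only a guide.
5. Look for nesting in the transition probabilities. Direct switches between transit and focused search should be rare.
6. Recalculate focused, broad and total search for everyone. If the gap closes, the unusual seals may just search more widely. If it remains, a budget difference is more credible.
7. If habitat predictions follow, model search against transit and focused against broad search by logistic regression with individual random intercepts. Multiply the two probabilities to predict focused search.

This comparison does not establish feeding. Broad search might be slow travel or part of a continuum, and rest near haulouts can look like search. Treat both search states as putative foraging until checked against video or accelerometry.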